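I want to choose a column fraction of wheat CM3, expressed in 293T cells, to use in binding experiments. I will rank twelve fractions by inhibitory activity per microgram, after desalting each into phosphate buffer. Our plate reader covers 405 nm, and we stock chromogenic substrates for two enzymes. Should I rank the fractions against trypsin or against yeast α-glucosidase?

**Best answer:** Unequal salt across the gradient would be the usual concern, but desalting deals with that. The weaker link is assuming that a lone recombinant subunit does what its family does in the source tissue. Away from its usual partners and processing it may not, and an assay for an absent activity scores good and bad samples alike.

With trypsin, your best CM3 fraction would probably read zero, and any fraction carrying a stray protease inhibitor could win.

Choose α-glucosidase. Despite being called an amylase–trypsin inhibitor, human-cell CM3 appears to inhibit neither enzyme, for reasons still unresolved. It does inhibit α-glucosidase, although the evidence is limited. Preincubate 50 µL of enzyme, at about 0.1 U/mL, with 50 µL of each dilution for 15 minutes at 37 °C. Add 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside and read for 20 minutes. Rank the fractions only if inhibition depends on dose and is absent from matching fractions of a mock purification.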